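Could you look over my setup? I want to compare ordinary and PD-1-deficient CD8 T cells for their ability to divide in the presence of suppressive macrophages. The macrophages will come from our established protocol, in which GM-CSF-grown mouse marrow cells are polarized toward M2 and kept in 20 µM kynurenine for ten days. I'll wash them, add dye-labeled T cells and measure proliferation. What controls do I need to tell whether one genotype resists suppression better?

Test both T-cell genotypes against the same macrophage batch, and give each its own stimulated control without macrophages. Otherwise, differences between batches or in baseline growth could pass for resistance.

Kynurenine cultures cause trouble when they are stopped at a week, before much suppression has developed, or when their late activity is attributed to the aryl hydrocarbon receptor without checking for conversion. The macrophages have to metabolize kynurenine to respond this way, so a receptor study would call for an enzyme block and a quinolinate bypass control. Your protocol allows the full ten days, however, and your comparison holds whichever molecule induces the suppression.

Wash and count the live macrophages, then add five T cells per macrophage with identical CD3/CD28 stimulation. Include unstimulated T cells to locate the undivided peak. For each genotype, calculate percent suppression as 100 × (1 − division index with macrophages ÷ division index without them), and repeat with independent batches.

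Keep the macrophage protocol unchanged, and spend your spare wells on replicates of the two genotypes.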